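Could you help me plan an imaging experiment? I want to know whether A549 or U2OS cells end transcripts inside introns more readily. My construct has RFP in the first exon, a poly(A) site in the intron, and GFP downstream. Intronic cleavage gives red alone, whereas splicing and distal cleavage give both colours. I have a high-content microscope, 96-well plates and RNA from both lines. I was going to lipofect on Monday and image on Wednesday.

Put the reporter into the genome with piggyBac before comparing the lines. Intronic reporters, like tandem ones, can understate differences between lines when read from transient plasmid. The reason is unknown, so do not count on using less DNA or matching brightness to solve it.

1. Use a weak intronic site and a strong terminal site so that green stays measurable. Make a control without the intronic poly(A) site.
2. Place each construct under a doxycycline-inducible promoter between piggyBac repeats, and provide rtTA and a selection marker.
3. Deliver each with transposase in three separate transfections per line. Keep the pools polyclonal to average over insertion positions.
4. Select and passage for about two weeks. Carry along an unselected culture that received no transposase. When doxycycline no longer makes it fluoresce, free plasmid has cleared.
5. Run a pilot from 24 to 72 hours to see when the colour ratio settles. Then induce both lines together and image with identical settings, usually at about 48 hours.
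6. Segment the cells, subtract background, and find each pool's median log2(RFP/GFP) among red cells. Subtract the same line's control value to allow for translation differences. Higher scores indicate more intronic cleavage. Your replicates are the pools, however many wells you image.
7. Use your RNA to measure intronically terminated versus full-length isoforms of several endogenous genes, by RT-qPCR or 3′-end sequencing. Check that they point the same way as the reporter. This matters because support for integration comes from few lines and constructs, and no general factor converts transient readings into integrated ones.
8. If you want another check, titrate JTE-607 from 0.1 to 10 µM. The score should drop more steeply in the line with greater processing activity.

Your Monday-to-Wednesday schedule is still suitable for ranking candidate sites within one line while you choose a weak one.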